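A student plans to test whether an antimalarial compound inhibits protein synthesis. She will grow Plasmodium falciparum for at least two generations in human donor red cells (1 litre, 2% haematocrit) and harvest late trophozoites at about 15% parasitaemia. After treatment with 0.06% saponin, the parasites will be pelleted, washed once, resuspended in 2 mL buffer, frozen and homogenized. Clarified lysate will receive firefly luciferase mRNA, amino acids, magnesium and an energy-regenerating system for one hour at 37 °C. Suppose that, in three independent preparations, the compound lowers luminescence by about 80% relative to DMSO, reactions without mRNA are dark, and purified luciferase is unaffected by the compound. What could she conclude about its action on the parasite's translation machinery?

My first question is whose ribosomes make the light, since donor blood contains reticulocytes, which translate well. Twenty millilitres of packed cells is roughly 2 × 10¹¹ cells, giving about 3 × 10¹⁰ ribosome-rich trophozoites against perhaps 2 × 10⁹ reticulocytes at donation. Those reticulocytes mature and lose their ribosomes during four or more days of culture. Saponin then releases host cytosol, which is mostly discarded with the supernatant and wash. To explain an 80% drop, human ribosomes would have to supply at least 80% of the signal, and I can't see that surviving these successive losses.

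Could the compound simply spoil the readout? The dark reactions show that light depends on added mRNA, and the purified enzyme control argues against luciferase inhibition. Interference with energy regeneration or mRNA stability remains possible, but nothing here points to either.

I would conclude that the compound inhibits P. falciparum cytosolic translation in vitro at the concentration tested. That doesn't identify the target, which could be the ribosome, a translation factor or an aminoacyl-tRNA synthetase. Nor does it establish selectivity over human translation or show that this is how the compound kills parasites.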